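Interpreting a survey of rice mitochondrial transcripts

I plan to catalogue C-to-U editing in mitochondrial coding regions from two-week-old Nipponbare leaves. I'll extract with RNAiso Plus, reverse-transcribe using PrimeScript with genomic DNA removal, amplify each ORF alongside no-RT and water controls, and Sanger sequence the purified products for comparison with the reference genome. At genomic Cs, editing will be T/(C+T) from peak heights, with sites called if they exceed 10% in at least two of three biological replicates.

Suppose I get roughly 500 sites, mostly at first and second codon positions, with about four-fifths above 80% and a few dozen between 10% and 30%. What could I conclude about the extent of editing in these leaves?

The first question is whether amplification or sequencing could have supplied the T peaks. Polymerase and reverse transcriptase errors are rare at any one position, and direct sequencing averages over many template molecules, so they would hardly ever reach 10% at the same C in independent samples. Background in clean Sanger traces is roughly a few percent. An occasional sequence-dependent artefact might pass your cutoff, but it could not plausibly explain the roughly 400 sites where T exceeds 80%. Even losing all of the few dozen weak sites would reduce the total by only about a tenth or less.

The pattern also makes biological sense. Noise has no reason to follow the reading frame, whereas plant mitochondrial editing favours first and second codon positions, where it usually restores conserved amino acids. Several hundred sites is the normal scale for a flowering plant, and clean no-RT controls would exclude appreciable dilution by unedited DNA. Peak heights are semiquantitative, so the weak sites are best described as low-level partial editing, without ranking small differences between them.

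You could conclude that C-to-U editing is extensive and mostly efficient in these leaves. About 500 coding positions are edited above your threshold, around 400 of them in more than 80% of transcripts, and a few dozen in only a minority. Most of this editing changes the encoded amino acid.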